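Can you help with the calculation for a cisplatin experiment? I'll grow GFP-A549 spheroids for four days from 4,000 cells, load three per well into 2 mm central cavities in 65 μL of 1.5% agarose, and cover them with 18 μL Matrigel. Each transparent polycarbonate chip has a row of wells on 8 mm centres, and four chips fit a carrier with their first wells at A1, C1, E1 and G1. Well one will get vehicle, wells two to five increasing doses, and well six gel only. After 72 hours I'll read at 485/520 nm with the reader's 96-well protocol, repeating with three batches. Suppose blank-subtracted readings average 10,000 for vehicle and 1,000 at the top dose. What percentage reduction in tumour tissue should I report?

The arithmetic gives (10,000 − 1,000)/10,000, or 90% less signal. Converting that to tissue requires the reader to sample every well equally.

Polycarbonate and gel can add background and scatter light, but these effects should be similar across identical wells and are unlikely to create a tenfold difference. The spacing matters much more. A 96-well protocol steps 9 mm, whereas the chip wells are 8 mm apart. With well one aligned, the read positions miss wells two to six by 1, 2, 3, 4 and 5 mm.

The spheroids lie within 1 mm of each well's centre, and a typical reading spot is roughly 2–4 mm across. At the top dose, the reader therefore measures midway between wells five and six, missing most or all of the tissue. Because dose increases along with the offset, even untreated spheroids would produce a convincing dose response, and the error could account for the entire drop. The blank is also misplaced, and every chip and batch would repeat the same pattern.

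No percentage reduction in tumour tissue can be reported from these readings, although cisplatin may well have had an effect. The chips should be read using a custom 8 mm plate definition, or each cavity imaged by fluorescence microscopy. A chip with the same fluorescent standard in all six cavities should first read evenly, and dose positions should be varied between chips. The corrected result is then 100 × (1 − treated/vehicle), reported as a reduction in GFP fluorescence unless spheroid size or viability confirms tissue loss.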